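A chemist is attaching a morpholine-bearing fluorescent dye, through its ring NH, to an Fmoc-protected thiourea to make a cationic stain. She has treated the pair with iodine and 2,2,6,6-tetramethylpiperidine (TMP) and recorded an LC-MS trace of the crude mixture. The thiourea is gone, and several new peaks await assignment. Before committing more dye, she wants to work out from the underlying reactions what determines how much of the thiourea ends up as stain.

Iodine and base remove H₂S, giving a carbodiimide that either secondary amine can capture. Assuming irreversible capture and no water, the fraction going to stain at any moment is

f = k₁[dye] / (k₁[dye] + k₂[TMP]).

Despite TMP's bulk, its term matters against a morpholine NH, so expect major adducts at thiourea + 107.16 Da. Reducing TMP only shrinks that term. A tertiary base forms no stable guanidine and eliminates it. Therefore substitute N-ethylmorpholine, starting at 10–20 equivalents, because a large excess improves yield without removing Fmoc. This dye is untested, so pilot it first.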